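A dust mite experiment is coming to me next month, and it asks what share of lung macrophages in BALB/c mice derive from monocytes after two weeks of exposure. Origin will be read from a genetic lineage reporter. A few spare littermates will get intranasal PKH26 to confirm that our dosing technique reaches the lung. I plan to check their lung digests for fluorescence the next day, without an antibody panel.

A hasty reading of PKH26 would go wrong if I called every bright cell a resident macrophage. In this model, cells gated as CD11b-positive dendritic cells become positive for part of the challenge period, even as monocytes and granulocytes stay essentially blank. Anyone using the dye to establish residency needs harvests during that period, saline and undyed controls, and marker gates that leave dendritic cells out.

But what rests on the dye here? The reporter tells me where the macrophages came from. PKH26 only tells me whether liquid placed at the nostrils got down into the lung. A labeled dendritic cell would demonstrate that just as well as a labeled alveolar or interstitial macrophage, so identifying the cells could not change my answer. Extra harvests would use animals for no gain.

I will digest the spare animals' lungs, compare their fluorescence with undyed lung, and accept a clear signal above background as confirmation of delivery. The simple check goes ahead as planned.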